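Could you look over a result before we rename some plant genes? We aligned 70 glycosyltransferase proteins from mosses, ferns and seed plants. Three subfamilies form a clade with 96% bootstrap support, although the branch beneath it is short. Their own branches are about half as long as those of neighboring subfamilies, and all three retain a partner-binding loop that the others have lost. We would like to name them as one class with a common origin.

Hold the name until you know whether low divergence alone predicts this class. When faster subfamilies attract each other, slow ones are left grouped by ancestral residues, and bootstrapping can strongly support that error.

Rank all 70 proteins in two ways that do not depend on your tree. Count unique substitutions at columns invariant in all but one or two sequences. Then generate 100 random sequences of alignment length and average composition, add each separately, and record its attachment under parsimony with 20 random addition orders. They tend to join divergent branches.

Most importantly, remove sequences or groups attracting at least 5% and repeat, about four times, because extreme branches conceal moderate ones. Compare ranks once few taxa remain, and finish using only each subfamily's slowest member.

If your three stay slowest, report the class as indistinguishable from artifact, though not disproved. The loop offers no rescue, because it is ancestral and may impose shared constraints on unrelated subfamilies. Look for shared derived intron positions or indels before renaming anything.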